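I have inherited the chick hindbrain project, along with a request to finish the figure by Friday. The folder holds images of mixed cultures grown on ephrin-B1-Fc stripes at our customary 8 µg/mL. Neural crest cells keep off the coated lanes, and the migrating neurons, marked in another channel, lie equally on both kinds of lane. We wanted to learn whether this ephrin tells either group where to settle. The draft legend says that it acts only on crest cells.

I can't keep that legend yet. Our coating is enough to repel crest cells, but stopping a neuron could demand considerably more, and an underdosed neuron would look just like an indifferent one. I need coverslips at about five times the concentration, so I'll prepare 40 and 8 µg/mL together, each with Fc controls matched for molarity and antibody. For each cell type, I'll divide on-stripe density by the sum of on- and off-stripe densities. If neurons rise above 0.5 only at 40 while controls stay level, our customary dose hid a response. Whether chick neurons do this remains to be seen.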